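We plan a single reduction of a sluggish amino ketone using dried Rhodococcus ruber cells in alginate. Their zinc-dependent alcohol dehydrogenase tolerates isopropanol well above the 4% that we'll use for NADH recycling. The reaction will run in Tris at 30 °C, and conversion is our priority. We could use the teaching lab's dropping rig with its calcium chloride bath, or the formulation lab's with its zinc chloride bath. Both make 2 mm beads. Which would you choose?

Most people would worry first about solvent damage, but your isopropanol is comfortably within the enzyme's tolerance.

The more interesting difference is that the two rigs leave different metals around your catalyst. An ion added to knit a polymer together may also influence enzyme activity or movement through the gel. Beads that look alike can therefore perform differently, particularly on a substrate too slow to reach its plateau.

If you treat the baths as interchangeable and take the familiar calcium, you might lose conversion and blame the bacterium. In the yeast Candida parapsilosis, fresh zinc beads can reduce difficult ketones considerably further than calcium beads, even amine-bearing ones, and fall behind only after repeated use. That yeast also has a zinc reductase able to recycle NADH with isopropanol. However, it isn't established that the enzyme's metal explains the benefit, and your cells have a different envelope, so for Rhodococcus this is only a suspicion.

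For a single run, I'd try the zinc bath first and test that choice on a small scale. Drop most of a pilot slurry into chilled 2% zinc chloride and the rest into 2% calcium chloride, using the same rig. Cure both for 12 hours and wash three times with 50 mM Tris, pH 7.5. With equal biomass and 10 mM ketone, measure conversion at 2, 4, 8 and 24 hours. If the benefit carries over, zinc should pull ahead, and you can scale it up once the enantiomeric excess is confirmed.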